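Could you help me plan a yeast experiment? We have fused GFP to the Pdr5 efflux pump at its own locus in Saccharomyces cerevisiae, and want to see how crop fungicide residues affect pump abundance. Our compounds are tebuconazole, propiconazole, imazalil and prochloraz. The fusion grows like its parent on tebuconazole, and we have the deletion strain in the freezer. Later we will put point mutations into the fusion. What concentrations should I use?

Most people would check one imidazole to go with the triazole, then take all their doses from the parent. But a tag can leave resistance to one compound intact while cutting resistance to a close relative eightfold. A supposedly mild dose could then stop growth. The evidence comes from one tagged bacterial protein, so you will have to check whether your pump behaves this way.

1. Measure minimum inhibitory concentrations (MICs) for the parent, fusion and deletion side by side on all four fungicides, using the same growth endpoint. This matters most, so keep every compound.

2. For the fusion, run twofold dilutions from the deletion's MIC to twice the parent's. If wells are scarce, centre on a quarter of the parent's MIC and reach at least 32-fold below the parent.

3. For each compound, calculate loss as parent MIC divided by fusion MIC, and retained protection as fusion MIC divided by deletion MIC. Believe a twofold difference only if it repeats.

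4. Keep the fusion if it stays well above the deletion throughout, even with some loss. Eightfold protection is a rough guide and has not been validated as a cutoff. Redesign if it nears the deletion or you need native pump activity.

5. Set each dose series from the fusion's own MIC, and collect growth curves and blots together. Include doses around 1–5% of that MIC, but locate each compound's window separately, since induction can fade as growth slows.

6. Compare your point mutants with the unmutated fusion, and report the tag's cost per compound. Otherwise, you will blame the mutations for what GFP did.

A weakened pump may also shift the induction curve. If you want to say which residue levels induce ordinary yeast, measure PDR5 transcripts in the untagged parent.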